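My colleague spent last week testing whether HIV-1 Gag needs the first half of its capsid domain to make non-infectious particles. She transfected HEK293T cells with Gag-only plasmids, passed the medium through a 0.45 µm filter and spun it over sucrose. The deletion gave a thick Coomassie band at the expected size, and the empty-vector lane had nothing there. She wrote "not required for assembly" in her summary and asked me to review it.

Get thin-section electron micrographs of the producer cells before keeping that sentence. Even a band this thick can come from Gag that never forms particles, possibly carried out on membrane scraps. Nobody knows how common this is. Repeat the transfections, fix at 48 hours, and compare the deletion with full-length Gag, looking for round buds and free shells about 100 nm wide. Should only broad, dense patches appear, inspect the pellet microscopically too. Finding no shells there either would reverse the conclusion for these conditions. For now, the summary can claim only release of pelletable Gag.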